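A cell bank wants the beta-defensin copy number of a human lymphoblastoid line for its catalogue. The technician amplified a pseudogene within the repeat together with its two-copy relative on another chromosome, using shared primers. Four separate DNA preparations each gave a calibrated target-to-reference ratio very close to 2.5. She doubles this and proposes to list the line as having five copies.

List it as "5 detected, 6 not excluded" until independent markers agree. To see why, let N copies exist, of which D cannot amplify because of primer-site variants, which pseudogenes readily accumulate. With both reference copies amplifying, the ratio is R = (N − D)/2, so doubling gives N − D. Five intact copies and six with one hidden both yield exactly 2.5. Every fresh preparation carries the same D, so replication cannot separate them. Measuring other sites can, so run multiplex ligation-dependent probe amplification across the repeat's functional genes.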